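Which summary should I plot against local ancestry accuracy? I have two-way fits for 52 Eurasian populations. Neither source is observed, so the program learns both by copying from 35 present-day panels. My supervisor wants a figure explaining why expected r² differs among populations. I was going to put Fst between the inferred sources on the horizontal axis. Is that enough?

That figure could wrongly suggest that divergence is irrelevant, or that your most divergent fits are safe. It may well be flat, because divergence helps only insofar as the donors relate differently to the two sources.

Add a plot using Rst. Build partial source genomes from the most probable segment assignments, skipping fits with hardly any minor ancestry. Get Weir–Cockerham Fst from each source to each panel, using site-specific sample sizes and a ratio of sums across sites. If a panel's two values are F₁ and F₂, its score is (F₁ − F₂)² divided by their mean. Rst is the average of your 35 scores.

Expect only a loose upward trend, and bear in mind that this has not been widely tested. Among inaccurate fits, low Rst with sizeable source Fst points to unsuitable donors, whereas high Rst suggests old or very lopsided admixture.

Also distrust impressive r² at the lowest Rst values. Cross-check those dates with another method, and measure the optimism by simulating mixtures whose real sources are excluded from the panels.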